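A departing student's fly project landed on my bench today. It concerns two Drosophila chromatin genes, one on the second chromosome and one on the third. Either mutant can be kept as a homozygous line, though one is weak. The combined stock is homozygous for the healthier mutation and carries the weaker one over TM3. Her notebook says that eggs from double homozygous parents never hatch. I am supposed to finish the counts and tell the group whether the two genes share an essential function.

What strikes me is that every parent she scored came out of one TM3 stock. Those flies lacked the balancer, but that does not guarantee it had no bearing on the result. In some C. elegans double mutants, the parental balancer appears to decide whether homozygotes look fully lethal or partly viable. That evidence is slim, the cause is unknown, and background may be involved. I cannot assume it happens in flies, but extending her counts would never tell me.

The most useful thing I can do is obtain the same genotype another way.

First, I will outcross both mutations at least four times and reverse the arrangement, with the third-chromosome mutation homozygous and the second-chromosome mutation over CyO. If that stock is too weak, I will cross unbalanced heterozygotes and genotype the offspring after collecting their eggs. I will use the new stock promptly, before modifiers accumulate.

Second, I will mate first-generation double homozygotes and calculate hatched eggs over eggs laid. TM3-derived parents and both single mutants will be scored under the same conditions. I will check that eggs are fertilized, too.

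Third, I will multiply the single-mutant hatch fractions. If they were 0.9 and 0.5, for instance, independence would predict 0.45. Hatching well below the product, but above zero, would mean a synthetic reduction.

Fourth, I will try to breed a balancer-free double mutant line for several generations and genotype it. If it persists, lethality cannot be complete.

Fifth, I will repeat with another allele, in case survival depends on a hidden suppressor.

For now I will tell the group only that no eggs hatched from TM3-derived parents, and that the balancer may contribute. Should the routes conflict, I will present both and prefer the one that propagation and the other allele support. If both give zero, her result stands on much firmer ground.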